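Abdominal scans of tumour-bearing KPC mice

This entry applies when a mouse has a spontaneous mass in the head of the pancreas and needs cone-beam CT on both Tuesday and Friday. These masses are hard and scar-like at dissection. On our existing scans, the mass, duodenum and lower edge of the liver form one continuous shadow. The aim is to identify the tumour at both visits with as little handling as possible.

1. Administer the supplier's intravenous dose of Fenestra LC on Monday. Scar-like stroma does not prevent this liver agent from gradually collecting in the tumour.
2. Allow 24 hours before imaging, because early scans miss the uptake.
3. Identify the blotchy mass by shape and position, keeping its dark areas. Brightness alone misleads, since some patches rival liver.
4. Check Friday's image before reinjecting, because one dose can still show after six days.
5. Verify the site by ultrasound or necropsy, as this approach rests on few animals.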